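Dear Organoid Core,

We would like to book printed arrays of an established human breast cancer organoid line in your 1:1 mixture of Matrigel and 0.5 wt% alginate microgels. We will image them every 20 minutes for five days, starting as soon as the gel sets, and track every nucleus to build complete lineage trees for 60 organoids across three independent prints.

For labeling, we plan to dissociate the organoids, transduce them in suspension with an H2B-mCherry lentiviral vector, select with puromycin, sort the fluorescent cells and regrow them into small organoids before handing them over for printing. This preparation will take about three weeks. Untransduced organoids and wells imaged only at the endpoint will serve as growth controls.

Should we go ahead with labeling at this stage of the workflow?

Complete lineage trees require every nucleus to be visible from the first frame, so my main question is whether your cells will arrive uniformly and stably labeled. Transducing dissociated cells gives the virus much better access than it would have to intact organoids in gel, where I would expect mostly outer cells to be reached. Expression also takes a few days to develop, so labeling after printing would cost you the beginning of the movie.

I considered whether unlabeled cells might still leave holes in the trees. Puromycin selection followed by sorting should remove nearly all of them, and an integrated vector is inherited at division, so the label will not dilute away. Some silencing is possible, but selecting and sorting for expression makes it a modest concern over this period. H2B also stays on the chromosomes through mitosis, which is just when you need to connect mothers with daughters.

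I also wondered about the stress of dissociation and sorting. That would worry me with scarce, fresh patient material, but this is an established line, and you are regrowing it into organoids before printing. I expect the acute effects to have passed by then. A lasting effect of labeling on growth should show up against your untransduced organoids, and the wells imaged only at the endpoint should reveal whether roughly 360 rounds of imaging slow them down. Red excitation is comparatively gentle, which helps.

Finally, I asked myself whether anything about printing argues for a different order. The label is inside the cells, so I see no reason for Matrigel or alginate to interfere with its expression, and the organoids will still be small when we handle them. Having them fluorescent already means we can find them and begin recording as soon as the gel sets, with no further treatment to disturb their positions.

I am confident that this is the right stage for labeling. Please go ahead as planned, and we can schedule the three prints to follow your three weeks of preparation.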